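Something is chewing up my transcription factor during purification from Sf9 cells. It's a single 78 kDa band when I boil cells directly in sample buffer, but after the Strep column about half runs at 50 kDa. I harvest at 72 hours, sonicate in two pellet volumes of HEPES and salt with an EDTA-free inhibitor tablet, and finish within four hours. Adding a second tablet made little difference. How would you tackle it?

The clipping seems to happen after lysis, and my first suspect is the baculovirus cysteine protease V-cath, or a host cathepsin, cutting a flexible linker. Both can overwhelm tablets in such a concentrated lysate. I would change these together:

1. Add fresh E-64 at 10 to 20 µM and leupeptin at 50 µM to the lysis and wash buffers, plus 1 mM PMSF. Keep everything cold at pH 8, which disfavours cathepsins and suits Strep binding. Include 1 mM EDTA unless your factor binds zinc.

2. Harvest at 48 to 60 hours, with viability above about 85%, since V-cath builds up late.

3. Dounce in five to ten pellet volumes. If the factor is nuclear, wash the nuclei and extract with about 0.4 M salt, leaving much of the protease behind.

4. Load promptly and wash thoroughly, since proteases can linger on the resin.

To locate the damage, hold lysate with and without E-64, and some eluate, for zero and four hours. Stop samples with E-64 and preheated sample buffer, because V-cath can work in SDS as it warms. Continued clipping in the eluate calls for an immediate heparin or ion exchange step, which may also remove the fragment.

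If it persists, switch to a backbone lacking v-cath, or map the cut by mass spectrometry and alter that linker.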